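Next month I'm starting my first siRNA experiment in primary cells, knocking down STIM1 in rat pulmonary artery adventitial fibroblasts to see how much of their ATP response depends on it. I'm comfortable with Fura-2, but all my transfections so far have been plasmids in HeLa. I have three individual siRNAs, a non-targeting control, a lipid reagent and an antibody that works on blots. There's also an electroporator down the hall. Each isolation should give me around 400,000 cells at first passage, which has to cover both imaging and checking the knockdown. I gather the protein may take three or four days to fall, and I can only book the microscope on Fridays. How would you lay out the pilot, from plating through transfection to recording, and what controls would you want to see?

I'd use lipid transfection on Monday and record on Friday, at 96 hours. Test all three siRNAs separately against non-targeting and reagent-only controls.

1. On the preceding Friday or weekend, plate one 12-well well (35,000 cells) for blotting and three small coverslips (8,000 each) per condition. That uses about 300,000 cells. Seeding coverslips as a central droplet makes them go further.
2. On Monday, at 50 to 60% confluence, transfect with 20 nM siRNA without antibiotics. Change the medium after six hours, or next morning if tolerated.
3. On Thursday, reduce serum to 0.5% throughout.
4. On Friday, lyse the blot wells in about 30 µL each. Include half and quarter loads of control lysate to estimate knockdown, aiming for at least 70%.
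5. Record 100 µM ATP in calcium-free buffer, then restore 2 mM calcium to separate release from entry. Alternate conditions through the day.

Use one coverslip per condition for 1 µM thapsigargin and add-back, your functional check on knockdown. Spare cells can provide an add-back without agonist to measure leak.

Count cells per field and compare conditions at similar density. Sparse mouse cardiac fibroblasts can become myofibroblast-like and lose agonist-evoked calcium entry. Yours may not, but if they do, an siRNA that slows growth could mimic a signaling defect.

Carry the best two siRNAs into at least three independent isolations, treating isolation as your n. If knockdown is weak, try 50 nM or a second transfection on Wednesday. Keep electroporation as the fallback, since it costs more cells.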